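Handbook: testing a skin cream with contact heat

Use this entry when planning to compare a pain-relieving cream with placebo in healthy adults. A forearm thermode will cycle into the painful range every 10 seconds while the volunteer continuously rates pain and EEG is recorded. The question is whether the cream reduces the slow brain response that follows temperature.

Frequency tagging normally adds harmonics to the fundamental, but that total could mix transients and task effects into the slow response. Painful heat gives a strong fundamental with or without rating, and rating slightly increases harmonic phase locking. The fundamental alone is therefore a practical endpoint.

1. For each cream, record fifteen 30-second trials rated and fifteen unrated, within approved heat limits. Identical temperatures let you isolate the task.
2. Apply an average reference and a 0.02 Hz high-pass, low enough to spare the response.
3. Filter every trial so that brief repeating events do not count as slow activity. Subtract its 0.5-second moving mean. Then add that moving mean back after passing it through a 2-second median filter and a Gaussian with a 1-second width at half maximum.
4. Average log spectra across trials around Cz. Correct for background by subtracting the two flanking bins' mean from the 0.1 Hz bin, and test against zero across volunteers.
5. Report any harmonics that require rating separately, to keep them out of the endpoint.
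6. Compare cream with placebo on the fundamental, choosing unrated runs if rating changes it.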